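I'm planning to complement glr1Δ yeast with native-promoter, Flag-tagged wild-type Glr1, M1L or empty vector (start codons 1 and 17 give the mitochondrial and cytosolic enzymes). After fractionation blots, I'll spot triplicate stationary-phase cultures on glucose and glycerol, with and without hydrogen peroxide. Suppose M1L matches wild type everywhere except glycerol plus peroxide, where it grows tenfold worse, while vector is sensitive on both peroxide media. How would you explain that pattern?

My first thought is whether M1L also weakens the cytosolic enzyme. But that protein starts at codon 17, so its sequence is unchanged, and removing the upstream AUG should, if anything, increase its translation. M1L also rescues fully on glucose plus peroxide, where vector fails, so the cytosolic enzyme is doing its job.

What M1L loses is the matrix pool, as your fractionation should show. Glycerol makes growth depend on mitochondria, and added peroxide then oxidises matrix glutathione, which cytosolic Glr1 cannot readily recycle across the inner membrane. So cytosolic Glr1 suffices for peroxide resistance during fermentation, while full resistance during respiratory growth needs mitochondrial Glr1.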